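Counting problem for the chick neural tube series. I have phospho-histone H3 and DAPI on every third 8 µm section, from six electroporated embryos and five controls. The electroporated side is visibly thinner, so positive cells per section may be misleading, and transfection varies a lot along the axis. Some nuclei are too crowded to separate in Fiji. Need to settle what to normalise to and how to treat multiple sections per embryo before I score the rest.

I'd count pH3-positive cells per 100 µm of apical surface, compare the electroporated side with the opposite side of the same section, and treat each embryo as one replicate. Mitoses are apical, and tracing the lumen avoids separating crowded nuclei.

That measures mitotic density, so it could still fall simply because there are fewer progenitors per length of lumen. To claim that a smaller fraction of cells is dividing, you also need a mitotic index.

- Count DAPI nuclei by hand in the ventricular zone on two or three sections per embryo, alongside pH3 in the same regions. StarDist may help if checked against those counts. Area is a reasonable substitute only if nuclear density is similar on both sides.
- Fix the axial range and a minimum transfection level beforehand, judging from the reporter alone. Score about five to ten qualifying sections per embryo, using matching dorsoventral regions on both sides.
- Sum counts and lengths for each side, then calculate one electroporated to contralateral ratio per embryo. This avoids unstable ratios from sections with few mitoses.
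- Compare log ratios between the six experimental embryos and five controls with Welch's t test, showing every embryo and the confidence interval. Ideally the controls received a control plasmid, since electroporation alone can thin the tube.

Your sections are 24 µm apart, so double counting is negligible. Code the filenames, hide the reporter while counting, and decide now whether speckled G2 nuclei count. Record non-apical mitoses separately, and report thickness or area as its own result.

If transfection is very mosaic, the pH3-positive fraction of reporter-positive cells, compared with control electroporations, is more sensitive, provided you can resolve them. Keep some spare sections for cleaved caspase-3 and a neuronal marker, because death or early differentiation could also explain the thinning.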